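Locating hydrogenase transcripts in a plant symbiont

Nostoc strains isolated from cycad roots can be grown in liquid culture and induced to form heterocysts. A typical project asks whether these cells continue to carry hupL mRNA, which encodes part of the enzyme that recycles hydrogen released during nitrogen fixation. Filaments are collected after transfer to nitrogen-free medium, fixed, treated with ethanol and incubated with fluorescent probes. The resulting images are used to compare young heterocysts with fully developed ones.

The series must continue beyond the first sample in which heterocysts fail to label. It is natural to conclude from such a sample that the gene is off or that the wall has sealed for good. In Anabaena, however, the failure can be temporary, with labeling lost at about one day and present again at about two. The envelope is thought to become more permeable as it ages. Neither that explanation nor the schedule is established for a new Nostoc isolate, so begin with a pilot.

Collect several samples between 8 and 20 hours, then at 24, 32, 40 and 48 hours. Extend the series if the isolate differentiates slowly. At each time, hybridize a separate portion with a ribosomal RNA probe. Dark heterocysts between bright vegetative neighbors point to poor access, and a blank hupL image at that time is uninformative.

Confirm that the target is abundant, and design 40–48 TAMRA probes of 20 nucleotides across 1,000 or more bases. Hold formaldehyde-fixed filaments in 70% ethanol for an hour on the bench, 3–5 hours at 4°C, and a further hour on the bench. Image with 561 nm excitation and emission bands of 565–580 nm for the label and 660–700 nm for pigment.

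Assign stages from appearance alone. Pigment loss marks proheterocysts, while an additional thick envelope marks maturity. Older cultures contain both, so this step prevents recovered mature cells from being mistaken for a new generation. Tabulate the proportion positive by stage and time.

Remove vegetative background by subtracting the pigment reading multiplied by the probe-to-pigment ratio of unprobed vegetative cells. This factor does not transfer to heterocysts, which require semiquantitative comparison with unprobed cells of equal stage.

Where genetics permits, test a deletion of the probed region. Support any apparent decline with an independent RNA measurement, and allow that late labeling may reveal only an aging fraction of the heterocysts.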